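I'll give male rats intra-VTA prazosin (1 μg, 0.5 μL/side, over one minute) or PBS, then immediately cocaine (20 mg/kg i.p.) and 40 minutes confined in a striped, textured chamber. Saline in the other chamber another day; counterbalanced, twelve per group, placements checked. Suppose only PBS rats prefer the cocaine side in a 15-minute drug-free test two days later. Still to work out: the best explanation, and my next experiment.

The preference score is the end of a chain running from the syringe through the VTA to a stored association and a later choice. In the syringe, prazosin at 2 mg/mL is unlikely to dissolve fully in plain PBS, so some may be left behind. That makes the dose uncertain, but underdosing would weaken an effect rather than create one. Any solubilising additive needs matching in the controls.

Once delivered, prazosin should reduce the noradrenergic excitation of dopamine neurons while cocaine takes effect. The rat must then connect that experience with the chamber, and suppressed movement could conceivably limit its sampling of cues. To erase learning, however, the impairment would have to stop a confined rat from registering the surrounding stripes and the floor beneath it for 40 minutes, despite a stimulant dose of cocaine. That would take something near heavy sedation, which is unlikely from this local dose. No movement is needed to obtain the cocaine, and prazosin should be gone two days later when the rat must walk to choose. Motor impairment is therefore a poor explanation.

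Finally, the score adds together everything learned about that chamber. Cocaine reward could survive but be offset by an aversion to prazosin. Reduced dopamine activity can be aversive, so this deserves a test, although a single pairing would have to produce an aversion about as large as the cocaine preference.

Provided the groups differ directly, the best explanation is that alpha1 blockade in or near the VTA impaired acquisition of cocaine place preference, probably by weakening the dopamine signal that gives the chamber its value. The next experiment should cross fully dissolved prazosin or matched vehicle with cocaine or saline, recording activity during conditioning. The expected result is that prazosin alone is roughly neutral and again prevents cocaine preference. Comparable avoidance with prazosin alone would instead indicate cancellation.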